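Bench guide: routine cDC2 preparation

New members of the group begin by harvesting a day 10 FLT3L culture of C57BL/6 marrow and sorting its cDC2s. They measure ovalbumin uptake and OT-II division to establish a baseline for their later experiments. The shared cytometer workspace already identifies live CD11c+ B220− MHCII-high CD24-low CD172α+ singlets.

1. Add CD115, CX3CR1 and CD83 antibodies, keeping tubes chilled because CD115 is labile.
2. Sort CD115− CX3CR1− cells from the shared gate as your cDC2s. The double positives are DC-lineage precursors that capture antigen readily but prime weakly, so including them inflates uptake and dilutes priming.
3. Split the double negatives by CD83 to separate mature (positive) from immature (negative) cells. CD83 alone is insufficient because precursors also lack it.
4. Log your precursor percentage. It can be about half, but that guide comes from only one laboratory.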